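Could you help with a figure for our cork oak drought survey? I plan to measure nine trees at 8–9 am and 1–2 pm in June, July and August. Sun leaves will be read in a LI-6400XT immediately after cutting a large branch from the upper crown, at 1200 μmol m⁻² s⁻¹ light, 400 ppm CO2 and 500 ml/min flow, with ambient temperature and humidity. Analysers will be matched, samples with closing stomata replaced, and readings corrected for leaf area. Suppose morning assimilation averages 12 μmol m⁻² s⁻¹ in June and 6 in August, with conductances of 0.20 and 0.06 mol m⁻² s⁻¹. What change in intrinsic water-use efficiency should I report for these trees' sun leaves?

Intrinsic water-use efficiency is net assimilation divided by stomatal conductance to water vapour, so it rises when conductance falls proportionally more than photosynthesis. Your chamber measures both on the same leaf under standard light and CO2.

Cutting does interrupt the water supply, and it would distort the ratio if the stomata responded before you logged the reading. However, that response generally takes minutes to develop, and a large branch holds some water in reserve. Since you read immediately and replace samples whose stomata are closing, any remaining drift should be small beside the more than threefold seasonal difference in conductance.

June gives 12/0.20 = 60 μmol CO2 per mol H2O, and August gives 6/0.06 = 100. **Report a rise in morning intrinsic water-use efficiency from 60 to 100 μmol mol⁻¹, an increase of about 67%.** Assimilation halved while conductance fell by 70%. For the figure, calculate the ratio for each leaf, average by tree, and plot monthly means with error bars across the nine trees. These may differ slightly from the ratios above.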